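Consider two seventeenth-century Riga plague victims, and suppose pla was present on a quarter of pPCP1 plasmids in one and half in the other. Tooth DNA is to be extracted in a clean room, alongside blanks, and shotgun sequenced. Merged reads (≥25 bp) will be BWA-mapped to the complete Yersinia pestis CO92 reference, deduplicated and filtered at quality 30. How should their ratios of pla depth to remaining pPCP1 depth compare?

The second victim's ratio should be about twice the first's, at roughly 0.5 against 0.25.

Every pPCP1 molecule contributes reads to the shared backbone, but only those retaining pla contribute reads to that gene. Dividing one depth by the other therefore estimates the fraction carrying pla. Differences in bacterial load, plasmid copy number and sequencing effort cancel within each sample. Backbone depth should be averaged over uniquely mappable positions, since the quality filter removes reads from repeats such as IS100.

We might wonder whether pla reads could come from other bacteria, because some Escherichia coli and Citrobacter koseri strains carry close relatives of the gene. Clean blanks would not exclude organisms already in a tooth. To erase this difference, though, they would have to supply pla depth equal to a quarter of the backbone depth, specifically in the first victim. pPCP1 is a multicopy plasmid and is usually among the best-covered parts of a plague genome, whereas pla carriers are a small minority of those other bacteria. Nothing here suggests such an abundant source. A few stray reads matter when pla alone is used to diagnose plague, but would barely move these ratios.

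With adequate coverage, both victims will show a dip across pla, to about a quarter of the surrounding depth in the first and about half in the second.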